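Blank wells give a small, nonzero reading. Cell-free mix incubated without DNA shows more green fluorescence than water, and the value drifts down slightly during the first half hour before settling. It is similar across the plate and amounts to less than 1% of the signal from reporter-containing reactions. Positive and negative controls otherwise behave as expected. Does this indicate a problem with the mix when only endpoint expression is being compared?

No, this is normal background. Cell-free mix contains flavins and other components that fluoresce in the green channel, so it reads above water. The small early decline is consistent with the plate warming to reader temperature, since fluorescence generally falls as temperature rises. At under 1% of the reporter signal, uniform across the plate and settled long before the endpoint, it will have a negligible effect on the comparison.

Keep two or three no-DNA wells on each plate and subtract their mean at the same endpoint, rather than using water or the time-zero reading. The background only becomes important for very weak or strongly repressed samples, which should exceed the blank mean by about three of its standard deviations to count as detectable. The mix is fine to keep using.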